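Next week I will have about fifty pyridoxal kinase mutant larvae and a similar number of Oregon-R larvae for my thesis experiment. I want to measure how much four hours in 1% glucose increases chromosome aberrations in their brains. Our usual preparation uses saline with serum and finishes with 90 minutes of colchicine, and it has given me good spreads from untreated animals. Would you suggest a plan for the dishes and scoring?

Make one change to your medium by including 1.7 mM tyrosine throughout. Your untreated brains arrest well, but glucose leaves about four in ten mutant mitoses with spindles despite colchicine. Tyrosine should bring that nearer two in ten.

Dissolve it in warm 0.7% NaCl for a final 0.31 mg/mL, and let it cool before adding 10% fetal bovine serum. Set up each genotype with and without glucose in this medium. Add a fifth dish of mutants with glucose but no tyrosine, because its apparent neutrality toward breakage has had little testing. Save pyridoxal phosphate for a separate rescue dish, since its improvement of arrest comes with reduced breakage.

Incubate in 2 mL at 25°C, add colchicine to 10 µM at 150 minutes, and begin hypotonic treatment and fixation at 240 minutes. Allow at least eight brains and about 800 metaphases per group, expressing each brain's result as aberrations per 100 metaphases. Record anaphases, and use your leftover larvae for parallel tubulin staining to see how many spindles remain.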